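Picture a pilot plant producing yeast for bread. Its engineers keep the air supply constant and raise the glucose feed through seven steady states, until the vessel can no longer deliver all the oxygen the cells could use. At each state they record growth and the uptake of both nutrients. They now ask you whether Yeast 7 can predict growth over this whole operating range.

Cells that take up much glucose and little oxygen get little energy from each sugar molecule. Those data points are therefore where a false energy source in a model shows itself, while well-aerated points can hide it.

Yeast 7 has a loop that probably acts as just such a source. It runs through r_1117, a mitochondrial aspartate transport reaction credited to Agc1. Now, Agc1 is known to carry glutamate and to exchange aspartate for glutamate. The reaction as modeled has no known support, and entering accurate uptakes does nothing to remove it.

So you do two things. Fix glucose and oxygen uptake at their measured values, and give r_1117 bounds of (0, 0) in all seven states. Maximize growth before and after that edit, and graph the errors against the glucose-to-oxygen ratio.

Should the high ratios still overshoot, resist touching ATP maintenance. Hold the worst state at optimal growth, minimize the sum of absolute fluxes, and inspect the large cycles that remain. Close unsupported steps one by one, rechecking every state. You calibrate once the network is repaired.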